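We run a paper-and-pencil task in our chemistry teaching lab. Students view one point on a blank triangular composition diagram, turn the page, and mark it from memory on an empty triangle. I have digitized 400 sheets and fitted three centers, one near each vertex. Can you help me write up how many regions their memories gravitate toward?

Your fit imposed three, which may be too few, even with sensible vertex positions. To find out, copy each student's mark onto a clean sheet as another student's target. Run about 500 such chains from random starts for roughly 20 passes, continuing until the overall pattern holds steady. This amplifies weak shared biases. Map the last marks with Gaussian kernels about 0.025 of the diagram's size, expecting stronger and weaker patches along the sides as well as near vertices. Time the viewing, try several kernel widths, and report both, because either can change the count.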